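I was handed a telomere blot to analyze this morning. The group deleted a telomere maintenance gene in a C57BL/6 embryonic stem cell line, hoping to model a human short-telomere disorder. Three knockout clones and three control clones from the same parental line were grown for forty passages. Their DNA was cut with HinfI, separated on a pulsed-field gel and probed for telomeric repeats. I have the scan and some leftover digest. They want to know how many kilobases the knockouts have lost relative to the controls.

A rushed answer could exaggerate the loss by reading each smear at its darkest point, since longer telomeres bind more probe. I need proper lane means.

Do I also need to remove subtelomeric DNA? Mouse HinfI fragments contain something like 10 kb of it, which matters when someone wants absolute repeat lengths or a comparison with human cells. But these clones share one parental line and one enzyme, and the request is for a difference in kilobases. The same offset sits in both means and cancels when I subtract. The human disorder is only the motivation. The ordinary analysis is right, so I will proceed as follows.

1. I will check that the scan is unsaturated and look for signs of degradation or incomplete digestion, either of which could shift a smear.

2. I will use the ladder to convert migration distance into fragment length.

3. I will divide each lane into narrow slices and subtract background, giving an intensity ODᵢ at each length Lᵢ.

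4. I will calculate each clone's mean fragment length as M = ΣODᵢ/Σ(ODᵢ/Lᵢ). Dividing by length compensates for the stronger signal from longer fragments.

5. If any smear runs down toward 5 kb, I will also run the leftover digests on a constant-field 0.7% gel. Pulsed-field analysis can miss fragments below that size, which would hide some of the shortening.

6. I will subtract the average knockout M from the average control M and calculate a confidence interval with clones as the replicates. I will plot all six values too, because clones can differ even without a deletion.

My report will give the lane means, labeled as terminal restriction fragment lengths, and their difference as the estimated telomere loss in kilobases. That answers the group's question without a calibration series.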